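How much does a band in the right place prove? Plant geneticists use one to recognize an uninterrupted gene. But in plants with extra chromosome sets, a related gene can yield a PCR product of identical length once both true copies carry insertions. A plant with two insertions is then scored as having one.

DNA chemists face a similar ambiguity. Guanine-rich strands can assemble into groups that move slowly through a gel, but a lone strand with certain loops moves just as slowly. In each case, distance travelled is asked to establish an identity that it cannot.

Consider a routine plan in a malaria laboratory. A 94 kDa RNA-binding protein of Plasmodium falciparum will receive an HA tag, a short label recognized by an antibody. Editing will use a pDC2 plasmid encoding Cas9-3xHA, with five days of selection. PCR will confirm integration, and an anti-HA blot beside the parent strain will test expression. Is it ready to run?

Here too, a molecule will be named by where it stops, so any detectable neighbour can borrow its name. The editing enzyme, Cas9, is visible to the antibody much as the related plant gene is to the primers. It could make an unexpressed target look expressed, however correct the integration.

Size would seem to exclude this, since Cas9 runs near 168 kDa. Yet it can linger after brief selection and give a second band near 95 kDa, presumably a fragment. How often is unknown. The parent never received Cas9, so both bands look specific.

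The plan needs another lane, containing stage-matched parasites with the same Cas9 and no other HA tag. Image the whole membrane, confirm that this control shows the 168 kDa band, and credit the target only with a well-separated band absent from both controls. If the bands overlap, use an antibody against the target itself.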